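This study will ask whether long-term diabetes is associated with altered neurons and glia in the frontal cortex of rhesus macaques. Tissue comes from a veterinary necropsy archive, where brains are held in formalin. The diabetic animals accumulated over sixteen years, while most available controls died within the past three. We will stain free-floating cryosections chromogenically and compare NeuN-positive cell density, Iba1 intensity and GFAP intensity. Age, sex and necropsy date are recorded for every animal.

The diabetic brains have generally spent much longer in formalin than the controls. That alone could mimic neuronal loss with astrogliosis, since prolonged fixation reduces NeuN, Iba1 and Nissl staining and sometimes increases GFAP.

**Antibody selection will come first.** Statistics cannot rescue a blank section. In human cortex, rabbit monoclonal Abcam ab177487 tolerates a year of fixation but is liable to fail by five, whereas mouse monoclonal ab104224 can tolerate twenty. We will therefore pilot ab104224 and at least one alternative on our oldest and newest macaque blocks. Acceptance will require labeled neurons across the cortical layers at both extremes, irrespective of clonality. Two antibodies per glial marker will also be compared.

**Processing will be uniform.** Sections of 50 μm will be heated for 20 minutes in a boiling bath, in tubes of 10 mM citrate with 0.05% Tween 20 (pH 6.0), and cooled on ice. After peroxidase quenching, they will receive 50% ethanol for one hour and 10% goat serum with 1% albumin for two. Incubation with ab104224, starting at 1:5,000, will last 18 hours at room temperature. Successive one-hour incubations in biotinylated anti-mouse IgG (1:200) and avidin-biotin complex will follow. The pilot will set a single glucose oxidase-nickel-DAB development time, near ten minutes. Adjacent cresyl violet sections will serve only to verify that neurons are present.

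**Each animal will contribute one value per marker.** We will average fields imaged at identical settings and plot each outcome against fixation years. The primary comparison will use animals matched for duration. If too few match, we will fit, separately for each marker,

outcome = β₀ + β₁(diabetes) + β₂(fixation years) + β₃(age).

If durations barely overlap, we will report that diabetes and storage cannot be reliably separated.

**Our expectations are provisional.** The human evidence is sparse, inconsistent across laboratories, and may not transfer to macaques. All slopes will be estimated from our own material.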